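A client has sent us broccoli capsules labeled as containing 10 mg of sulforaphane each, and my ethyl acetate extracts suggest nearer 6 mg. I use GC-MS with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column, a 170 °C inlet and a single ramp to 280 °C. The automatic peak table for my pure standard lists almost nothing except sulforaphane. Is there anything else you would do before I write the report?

I would rerun with a different oven program. Sulforaphane can break down to 3-butenyl isothiocyanate inside the column, producing a low hump that peak tables easily overlook.

1. Make it elute at 150 °C. Using helium at 1.5 mL/min, hold 60 °C for 1 minute, ramp at 10 °C/min to 150 °C and hold for 14 minutes, extending until elution is complete. Finish at 20 °C/min to 280 °C and hold for 10 minutes.

2. Set the inlet to 225 °C, split 20:1, and the transfer line to 250–290 °C. Such brief exposures do little harm.

3. Plot m/z 113 across a full-scan standard run. A hump before sulforaphane with the product's spectrum calls for cooler elution. A sharp early peak implicates the inlet.

4. With the hump gone, check that the product's area is below 1% of the combined product and sulforaphane areas.

5. Recalibrate with 2,6-dimethylphenyl isothiocyanate as internal standard. Evidence on column loss is limited, so compare response ratios under both programs to see whether yours was affected.

Even a confirmed low result won't by itself disprove the label, because this assay excludes protein-bound sulforaphane and unhydrolyzed glucoraphanin.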